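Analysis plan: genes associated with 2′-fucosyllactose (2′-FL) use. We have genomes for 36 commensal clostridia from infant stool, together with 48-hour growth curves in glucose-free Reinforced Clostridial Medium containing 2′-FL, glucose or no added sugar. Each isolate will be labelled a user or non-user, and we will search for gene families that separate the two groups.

Retest apparent non-users in yeast-Casitone medium before assigning labels. Clostridia can consume 2′-FL there despite gaining nothing from it in Reinforced Clostridial Medium, even when glucose controls thrive. Mislabelled users would obscure the genes we seek.

Include no-sugar controls and a known user, and compare 48-hour supernatants with uninoculated medium by thin-layer chromatography. Substrate loss with extra growth or fermentation in either medium defines a user.

Before trying additional media, inspect remaining negatives carrying a GH95 fucosidase gene. Suspect the medium mainly where a secretion signal or fucosyllactose transporter accompanies it.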